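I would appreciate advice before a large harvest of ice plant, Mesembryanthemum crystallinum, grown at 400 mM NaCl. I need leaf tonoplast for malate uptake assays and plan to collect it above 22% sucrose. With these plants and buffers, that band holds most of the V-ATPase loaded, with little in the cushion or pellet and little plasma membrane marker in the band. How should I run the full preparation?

Run it as planned. A 22% cushion fails when tonoplast is denser than about 1.09 g/mL, as estimated for Salicornia bigelovii shoots, and an uncharacterized succulent halophyte would deserve a continuous gradient first. Your band already contains most of the total marker, which validates the light cut for your material. Keep the same buffers, spin at 100,000 × g for about two hours at 4°C, and collect above the cushion. Omit carbonate and urea, then confirm bafilomycin-sensitive, ammonium-reversible fluorescence quenching before measuring malate uptake.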